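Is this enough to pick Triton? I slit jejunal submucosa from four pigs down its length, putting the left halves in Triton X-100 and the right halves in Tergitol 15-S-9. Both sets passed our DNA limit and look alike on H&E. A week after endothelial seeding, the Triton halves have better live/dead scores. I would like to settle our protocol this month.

You cannot rank them yet. This tissue has adjacent smooth and wrinkled regions, and your cut may have given each detergent its own. Smooth tissue can support day-7 viability tens of points higher, enough to make the worse detergent win, while DNA and histology look equivalent.

Inspect your offcuts or photographs. Then repeat, randomizing pieces of each region to both detergents. Calculate Tergitol minus Triton within each pig and region, and average across pigs for each region. The evidence is narrow, so measure your own regional gap under each detergent too.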